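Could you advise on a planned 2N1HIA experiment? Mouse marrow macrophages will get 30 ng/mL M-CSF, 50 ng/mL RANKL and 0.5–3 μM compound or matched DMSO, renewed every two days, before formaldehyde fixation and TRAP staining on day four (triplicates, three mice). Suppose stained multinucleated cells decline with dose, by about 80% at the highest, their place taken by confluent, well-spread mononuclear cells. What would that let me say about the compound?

A fall in osteoclast number could mislead if the compound simply killed the precursors. Matched DMSO would not reveal this, because it controls only for the solvent. For death to explain an 80% reduction, however, it would have to remove a large share of the cells or thin them enough to prevent fusion, leaving sparse wells with rounded cells and debris. Here the osteoclasts are replaced by a confluent, well-spread monolayer after four days of exposure. Plenty of precursors remain, and they are in contact. A modest effect on growth or survival is possible, but general toxicity is a poor explanation for the result. Selective killing of newly formed osteoclasts is also unlikely to dominate, since fusion usually begins only around day three, and extensive death so close to fixation should leave remnants or gaps.

The other step that the vehicle cannot check is detection. A compound that inhibited the TRAP enzyme could make osteoclasts escape a count based on staining. Free compound is largely removed during fixation and washing, though, and this artefact would leave large, pale, multinucleated cells. The replacement cells are mononuclear, so the change is in the cells themselves.

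The result would therefore support saying that 2N1HIA dose-dependently inhibits RANKL-induced formation of TRAP-positive multinucleated osteoclasts from mouse marrow macrophages, by about 80% at 3 μM, without overt cytotoxicity. It would not yet identify the target or establish an effect on bone resorption. The existing wells can help to locate the affected stage: TRAP-positive mononuclear cells would point towards impaired fusion or late maturation, whereas TRAP-negative cells would suggest an earlier block in differentiation.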